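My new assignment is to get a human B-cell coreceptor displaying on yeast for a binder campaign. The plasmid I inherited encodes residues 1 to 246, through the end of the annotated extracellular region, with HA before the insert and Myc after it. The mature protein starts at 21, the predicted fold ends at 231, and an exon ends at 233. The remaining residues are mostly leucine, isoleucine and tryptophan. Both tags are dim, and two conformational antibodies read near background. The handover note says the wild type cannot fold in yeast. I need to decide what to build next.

I cannot blame the fold yet. The annotation marks what lies outside the membrane, and this insert carries two hydrophobic segments outside the domain: the native signal peptide and the tail. Either could promote aggregation and retention of the whole fusion, which would explain why even HA is dim. That mechanism is unproven and the boundary evidence comes from one protein, so I need my own comparison.

1. I will check that residues 234 to 246 contain no structural cysteine or epitope we need. If they do, that cut is inappropriate. The vector already supplies a leader, so residues 1 to 20 can go.

2. I will compare 1–246, 21–246, 1–233 and 21–233 in three independent inductions. This is the decisive step, because it separates the effect of each end from that of the fold.

3. I will stain HA for total display, Myc for full-length display, and both antibodies for folding. Since the longer versions may be very faint, I will set voltages on a separate, well-displayed control.

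4. I will divide each geometric mean fluorescence by that of 21–233. A fall in both tags means poorer display, and a larger fall in antibody binding suggests poorer folding too. Loss of Myc alone points to truncation.

5. I will heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and confirm that antibody binding falls.

6. I will carry forward whichever construct gives the best conformational binding and display.

Trimming may restore the tags while leaving binding weak. Only then will I treat the fold as unstable, mutagenize the trimmed gene at about three nucleotide changes per copy, and sort for binding relative to display. I will check hits with an antibody unused in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.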